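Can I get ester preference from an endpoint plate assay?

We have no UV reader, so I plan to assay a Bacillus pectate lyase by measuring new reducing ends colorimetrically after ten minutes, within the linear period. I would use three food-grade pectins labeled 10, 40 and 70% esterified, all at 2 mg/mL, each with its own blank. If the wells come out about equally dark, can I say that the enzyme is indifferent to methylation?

The color above each blank reflects the cuts made in one particular product at one loading. Whatever the detector, that count depends on how close the enzyme is to saturation and on everything that distinguishes the powders.

Your loading is the first concern. A pectate lyase can have Km values more than ten times apart on different pectins, with maximum rates within a factor of two. Wells that match at 2 mg/mL could thus differ fivefold at 0.1. Also, some lyases run faster on lower-molecular-weight products, enough to mask or overturn a methylation effect.

Here is what I would do.

1. Have each powder analyzed for methylation, size distribution, galacturonic acid and acetylation. It may be degraded as well as wrongly labeled.

2. Find out how your enzyme behaves. Sonicate a portion of the 70% material and make sure that size dropped while methylation held. Plate it with the original and polygalacturonic acid at 0.1 and 2 mg/mL, giving each its own blank. A change after sonication shows a size effect, and a changed ratio between loadings shows a concentration effect.

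3. Expand to around fifteen analyzed pectins, leaving out rhamnogalacturonans. Try 0.5 mg/mL in 50 mM Tris, pH 8.0, and 1 mM calcium chloride, after checking that your color reagent tolerates the buffer.

4. Regress the rates on standardized molecular weight, methylation, its square, galacturonic acid and acetylation. Check that size does not closely follow methylation, and repeat the fit dropping one pectin at a time.

5. Make dilution series from 0.01 to 2 mg/mL of three large pectins at roughly 0, 55 and 80% methylation, keeping every endpoint linear in time. Look for a downturn from substrate inhibition before fitting. Compare Km and Vmax/Km, or just Vmax/Km if there is no plateau.

Draw a conclusion about methylation when the regression and dilution series agree. If you run only the planned plate and the wells match, write that these three products were cleaved at similar rates at 2 mg/mL.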